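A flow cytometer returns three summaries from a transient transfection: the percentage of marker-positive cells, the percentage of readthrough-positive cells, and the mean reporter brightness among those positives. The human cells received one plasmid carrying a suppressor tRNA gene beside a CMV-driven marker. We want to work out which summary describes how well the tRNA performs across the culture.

Among N live cells, let a fraction f show readthrough with mean brightness b. Total signal is then N × f × b. Gating on positives discards f, and the marker reports only Pol II expression. Both checks can therefore pass while f collapses. A strong Pol II cassette can do exactly this to a Pol III gene sharing its plasmid, lowering f severalfold in tandem or convergent arrangements. Hence, deliver the marker separately, calculate f = positives/N, and verify it against an equimolar tRNA-only transfection, since the effect's generality is uncertain.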